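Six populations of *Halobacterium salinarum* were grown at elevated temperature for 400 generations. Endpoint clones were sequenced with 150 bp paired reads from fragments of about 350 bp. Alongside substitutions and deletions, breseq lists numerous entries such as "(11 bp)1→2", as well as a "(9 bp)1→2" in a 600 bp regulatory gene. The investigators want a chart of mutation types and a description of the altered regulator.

To interpret these entries, follow a transposition event through to the table.

Many insertion sequences join their ends to staggered positions in the host DNA. Repair copies the t bases between those positions, so an element of length E ends up between two identical targets. A locus of length L becomes L + E + t.

When E is around a kilobase, no 350 bp fragment reaches across it. Reads from its interior can align to resident copies elsewhere, while each flank carries its own copy of the target. This probably explains why breseq can report t and omit E, understating the added DNA about a hundredfold. The procedure follows from that geometry.

1. Since t is characteristic of an element, the same lengths should recur at unrelated loci. Flag all short one-to-two calls, and provisionally class those of about 8–11 bp as element insertions. Expansions of homopolymers or existing repeats are more likely slippage.
2. Since the element separates the copies, a t divisible by three does not imply an intact protein. Treat the regulator as probably interrupted.
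3. Since insertion creates two junctions, inspect clipped reads and mates for opposite element ends. Reads containing flank, both copies and flank establish a tandem duplication instead.
4. Since PCR measures the whole interval, amplify the regulator and examples of each t with unique flanking primers, alongside the ancestor. Allow extension for several kilobases, as gains are usually 0.5–2 kb but can exceed 3 kb.
5. Since different elements can share t, Sanger-sequence both ends for identity, orientation and repeats. A 1,200 bp element would make the regulator locus 600 + 1,200 + 9 = 1,809 bp.
6. Since one event creates the duplication and both junctions, count them once.

Chart confirmed and inferred insertions separately. How often the length rule misclassifies a call is unknown, reporting can vary with software version and annotation, and elements that make no duplication will escape this screen.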